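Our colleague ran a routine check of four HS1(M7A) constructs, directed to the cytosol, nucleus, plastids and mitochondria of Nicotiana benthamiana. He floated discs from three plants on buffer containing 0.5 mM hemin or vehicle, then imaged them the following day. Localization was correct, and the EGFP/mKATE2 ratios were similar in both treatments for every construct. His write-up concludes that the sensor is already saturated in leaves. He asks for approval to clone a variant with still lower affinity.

The cloning should wait, because this experiment does not establish saturation. It assumes that hemin reached the sensor. Without surfactant, a hemin soak can leave ratios unchanged throughout the cell, including the cytosol, even when the sensor works. Limited uptake is the likeliest explanation, although it has not been shown directly.

He should repeat the check by changing how much heme the cells make.

1. He should express HS1 alongside HS1(M7A) in leaves of matched age, since younger leaves carry more labile heme.
2. One set of discs should receive the heme precursor 5-aminolevulinic acid (ALA) at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for roughly 24 hours in the dark. Extra heme quenches EGFP, so the ratio should decline with dose. Such a decline would directly contradict saturation.
3. Another set should receive gabaculine, an inhibitor of ALA synthesis, at 0, 125, 250 and 500 µM for 24 hours, with higher doses if necessary. Here the ratio should climb.
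4. Hemin and its vehicle should be run again in parallel. The evidence is limited and laboratories do not all agree, so he needs this comparison in his own plants. A response to ALA alone would point toward failed delivery.
5. He should calculate summed EGFP over summed mKATE2 per region and compare each sensor and compartment with its own mock. The verdict should rest on cytosol, plastids and mitochondria, as nuclear ratios scarcely move with either compound.
6. He should accept a sensor if the two compounds push it in opposite directions and its resting ratio does not track expression level. The dose responses should decide between variants, and HS1 may well be clearer.

Extracting heme from the original discs would not rescue the experiment, because hemin stuck to the surface would be counted along with any that entered.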